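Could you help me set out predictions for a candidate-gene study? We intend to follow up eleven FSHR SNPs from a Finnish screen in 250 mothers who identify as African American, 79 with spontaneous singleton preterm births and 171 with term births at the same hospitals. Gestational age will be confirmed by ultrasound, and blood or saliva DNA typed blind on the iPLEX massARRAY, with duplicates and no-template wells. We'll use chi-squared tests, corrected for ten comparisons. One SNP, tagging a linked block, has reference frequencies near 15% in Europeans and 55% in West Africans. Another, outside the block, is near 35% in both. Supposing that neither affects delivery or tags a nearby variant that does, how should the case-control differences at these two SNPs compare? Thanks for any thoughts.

The main thing that could separate these SNPs is admixture. If your cases have more West African ancestry than your controls, the first SNP will differ between groups without affecting delivery, while the second will not. Blind typing and duplicates wouldn't reveal this, so it is worth setting its size against sampling noise.

The expected shift is the ancestral frequency gap, 0.40, multiplied by the case-control difference in mean ancestry. African American ancestry averages roughly 80% West African, with a standard deviation of perhaps 10 to 15 percentage points. Among mothers from the same hospitals, a plausible difference between group means is roughly 0 to 3 points, with 5 being generous. That shifts the first SNP's frequency by up to about 1 point, or 2 in the generous case.

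You will have 158 case chromosomes and 342 control chromosomes. At an expected frequency near 47%, the first SNP's case-control difference has a standard error of about 4.8 points, against 4.6 for the second. Your corrected threshold of 0.005 requires about 2.8 standard errors, or a difference of roughly 13 points. Ancestry would need to differ by 12 points just to match one standard error, and by over 30 to reach that threshold alone, which is implausible with this recruitment. A 1-point bias raises the false-positive rate only from 0.5% to roughly 0.6%.

I would therefore predict similar, small, nonsignificant differences at both SNPs, dominated by chance. Each will typically be around 3 to 4 points in either direction, and within about 9 to 10 points 95% of the time. The first may lean very slightly towards a higher frequency in cases, but the second is almost as likely to show the larger difference. That lean would matter with thousands of mothers, but should be lost in the noise with 250.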